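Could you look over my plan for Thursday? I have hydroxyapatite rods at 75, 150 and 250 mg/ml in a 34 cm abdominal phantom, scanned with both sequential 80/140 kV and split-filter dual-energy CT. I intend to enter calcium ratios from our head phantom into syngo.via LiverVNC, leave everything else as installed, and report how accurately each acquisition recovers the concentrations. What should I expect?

A quick comparison would blame the acquisitions for errors caused by LiverVNC's iodine beam-hardening correction, which overadjusts calcium for size. Expect sequential concentrations about a fifth low, with calcium left in the virtual non-contrast images. Split-filter images may saturate black or white.

The outcomes differ because the ratio can climb with size in sequential scans but drop with a split filter. Evidence comes from one scanner, so fit low-energy against high-energy HU in both phantoms before predicting your bias. Then disable the correction, enter each acquisition's 34 cm slope, and calibrate concentration at that size.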